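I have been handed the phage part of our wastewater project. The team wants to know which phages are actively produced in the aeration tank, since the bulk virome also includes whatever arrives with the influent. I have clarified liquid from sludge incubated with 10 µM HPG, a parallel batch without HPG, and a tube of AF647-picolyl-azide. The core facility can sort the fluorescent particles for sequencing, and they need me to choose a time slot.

My first concern is whether the sorter will see these particles at all. Phages are barely above its noise, and the quick click I use on sludge bacteria could leave them there. I will therefore plan around a six-hour, oxygen-free reaction with very little dye. Keeping air out preserves Cu(I) and should limit DNA damage. Scarce dye probably reduces nonspecific binding but needs longer to react. Together, these conditions can give brighter phages on a cleaner background.

I will concentrate both batches on 100 kDa filters and wash them three times with 0.02 µm-filtered PBS. Every buffer and reagent gets bubbled with argon. Then I will add fresh cocktail to reach about 250 µL, with final concentrations of 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM dye. The tubes will spend their six hours in a dark drawer at room temperature, closed and almost full.

Afterward I will remove the reagents on 100 kDa filters, stain with SYBR Gold and hold everything at 4 °C. My slot must fall within the next 12 hours. I will gate on AF647 against side scatter, taking the threshold from the no-HPG batch clicked for equally long. The collected particles go through liquid nitrogen freezing, alkaline lysis and multiple displacement amplification.

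Support for this timing is limited and comes from seawater, so I need my own check. I will give portions of both batches just 30 minutes, compare separation without touching the settings, and look for both stains on sorted particles under the microscope. I will also compare viral contig recovery at matched particle numbers and sequencing depth. I will switch to the shorter time only if it resolves the labeled population adequately.

I should warn the team that RNA phages and genomes under 10 kb may be missed.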